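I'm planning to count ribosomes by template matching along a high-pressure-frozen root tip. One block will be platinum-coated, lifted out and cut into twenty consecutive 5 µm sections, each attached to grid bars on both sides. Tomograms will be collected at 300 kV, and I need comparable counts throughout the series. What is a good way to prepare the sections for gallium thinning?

Losing sections is what people generally fear in a long series, but fixing both sides gives yours good support.

Think instead about which surfaces the slicing creates. A coating protects only what was exposed when it went on, so a beam working on a new slice can enter through raw material. Roughness there is probably projected along the beam into whatever face is being polished. Coating that face then preserves the defects.

Your sections will have raw tops and rough leading faces. Coating the faces directly leaves gaps, and polishing them first, however softly, can still leave enough to cause curtains. Template matching misses more particles in thicker stripes, so variable curtaining could pass for a change in ribosome abundance along the root.

Use the order cap, polish, coat. With all twenty attached, turn the grid perpendicular to the injector and deposit organometallic platinum on the tops for roughly 20 seconds. With the grid perpendicular to the beam, run a cleaning cross-section on each face at 30 kV and 1 nA, with the depth set to about 4 µm. Go back to about 10° and coat the faces for roughly 60 seconds.

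Reports from other groups are mixed, and deposition rates vary, so test this on a spare section. Look for a smooth polished face, and adjust the times until the cap outlasts polishing and some front coat outlasts thinning.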